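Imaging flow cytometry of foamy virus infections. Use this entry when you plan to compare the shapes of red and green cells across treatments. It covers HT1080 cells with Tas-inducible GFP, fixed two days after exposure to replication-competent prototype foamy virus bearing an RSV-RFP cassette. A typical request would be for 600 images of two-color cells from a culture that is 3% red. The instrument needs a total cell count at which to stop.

1. Estimate p, the fraction of red cells showing GFP, from a small trial infection, or enter 0.1. Only around one in ten cells marked by this virus lights the indicator by day two, so guessing half yields a fifth of the images intended.

2. Set the stop count to k/(f × p), with k the images wanted and f the red fraction, because a useful cell must pass both gates. Here that is 600/(0.03 × 0.1) = 200,000 focused single cells.

3. Reset the count for every treatment, since both fractions can drop. Lacking a measurement, use p = 0.01 for strong inhibition. This means two million cells, or six million if only 1% are red.

4. Do not borrow settings from a virus with RFP linked to Tas by 2A. That label shows only Tas-producing cells, so its overlap is high and its stop count will be too small.

5. Save the total, red and two-color counts, because either RFP titer or p alone can understate a treatment's effect. Enter both values beside each image set.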